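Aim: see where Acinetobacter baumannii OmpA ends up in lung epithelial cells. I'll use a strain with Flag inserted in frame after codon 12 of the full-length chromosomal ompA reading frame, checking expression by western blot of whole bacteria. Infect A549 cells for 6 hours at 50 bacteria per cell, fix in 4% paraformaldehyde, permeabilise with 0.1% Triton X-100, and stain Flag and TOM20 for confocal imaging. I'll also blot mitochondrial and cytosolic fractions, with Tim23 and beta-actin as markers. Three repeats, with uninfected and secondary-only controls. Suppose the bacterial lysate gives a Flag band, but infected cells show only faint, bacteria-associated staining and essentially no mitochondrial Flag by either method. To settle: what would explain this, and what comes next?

OmpA begins as a precursor whose first roughly 22 residues form a signal peptide. This directs export through Sec and is then removed before the mature protein reaches the outer membrane and its vesicles. Insertion after codon 12 of the full-length reading frame puts Flag inside that peptide.

The tag then has two likely fates. Its highly charged sequence probably disrupts the hydrophobic core, leaving tagged precursor in the bacterial cytoplasm. Alternatively, any precursor that is exported and processed loses Flag with the signal peptide, so the mature OmpA travels unseen. A whole-bacteria blot can be positive from precursor alone. Faint bacteria-associated staining also fits, since mild Triton treatment gives antibodies limited access to the bacterial interior.

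Delivery below the detection limit could also give a negative result, but greater sensitivity cannot recover a tag that never left the bacterium. Imaging and fractionation both depend on that tag, so their agreement does not exclude mitochondrial targeting.

The likeliest explanation is therefore misplaced Flag, and the destination of OmpA remains untested. The next step is to compare tagged and wild-type bacterial fractions with anti-Flag and anti-OmpA, expecting outer-membrane OmpA in the tagged strain to be reduced or Flag-negative. Localisation should then be repeated using anti-OmpA on wild-type infections, with a deletion strain as the specificity control, or with Flag moved a few residues beyond the cleavage site and confirmed in the outer membrane. Mitochondrial fractions should also be probed for a bacterial cytoplasmic marker, because intact bacteria can pellet with mitochondria.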